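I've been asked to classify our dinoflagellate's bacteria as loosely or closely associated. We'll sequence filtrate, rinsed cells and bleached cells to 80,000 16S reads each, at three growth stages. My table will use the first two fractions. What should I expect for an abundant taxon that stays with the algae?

Shallow sequencing won't hide an abundant taxon at that depth. I am sorting organisms by what a wash leaves behind, though, and that can mislead when a loss is taken to prove residence outside. Even an endosymbiont may lose most of its read share after bleach, possibly through internal DNA damage or removal of a numerous extracellular stage.

That mistake needs an inside-or-outside claim drawn from bleached cells. My table draws on rinsed cells and filtrate, and "closely associated" covers attached and internal bacteria alike. This is the question those fractions are suited to answer.

I expect the taxon to take a larger share in rinsed cells than in filtrate. I'll compare them at each stage and, where that holds, enter it as closely associated.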